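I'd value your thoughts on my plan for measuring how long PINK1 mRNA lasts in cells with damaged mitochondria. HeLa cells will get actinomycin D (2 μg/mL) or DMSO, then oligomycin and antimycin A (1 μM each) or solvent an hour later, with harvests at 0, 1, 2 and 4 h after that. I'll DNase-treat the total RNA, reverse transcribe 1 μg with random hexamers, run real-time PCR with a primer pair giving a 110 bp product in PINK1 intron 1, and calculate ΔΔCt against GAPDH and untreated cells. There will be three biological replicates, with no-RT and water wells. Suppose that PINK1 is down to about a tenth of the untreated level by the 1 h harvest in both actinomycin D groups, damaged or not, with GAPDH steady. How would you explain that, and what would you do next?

I think that drop is the disappearance of unspliced PINK1 pre-mRNA, and it doesn't tell you how long the mature message lasts. I'd rerun the same cDNA with primers spanning an exon-exon junction.

What gives it away is that your product lies in intron 1. Mature mRNA has lost that sequence, so the primers can't see it. Random hexamers copy nascent transcripts perfectly well, though, and introns are generally spliced out and degraded within minutes to tens of minutes. By your 1 h harvest, the cells have had two hours of actinomycin D, so nothing much has been replacing those molecules for a long while. A fall to a tenth is about what I'd expect whether or not the mitochondria are damaged. GAPDH stays steady because, assuming the usual exonic primers, you're measuring an abundant, long-lived mature message there.

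Could the remaining tenth mean anything? It might be residual transcription, slowly cleared intron or a little genomic DNA, and your no-RT wells will tell you about the last. I wouldn't fit a half-life to it. Nor does the match between the two groups show that damage leaves mRNA stability alone, since the mature message could behave quite differently in each.

Fortunately, your samples are still good. Check the efficiency and specificity of the new primers, then express each actinomycin D series relative to its own 0 h sample, when damage began. Plot log abundance against time and compare the slopes with and without damage, taking the half-life as ln 2 divided by the decay constant. If there's little loss by 4 h, report that the half-life exceeds that window, and extend the course only as far as the cells stay healthy.

I'd keep the intron pair, too. It confirms that actinomycin D worked, and in the DMSO groups it gives you a rough readout of whether damage changes PINK1 transcription.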